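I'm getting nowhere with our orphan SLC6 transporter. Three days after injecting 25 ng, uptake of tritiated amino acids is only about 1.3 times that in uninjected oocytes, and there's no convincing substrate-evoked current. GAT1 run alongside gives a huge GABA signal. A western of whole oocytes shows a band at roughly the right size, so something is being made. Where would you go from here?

My first bet is that the transporter isn't reaching the surface. GAT1 validates your oocytes and assay, but a whole-oocyte western also counts protein stuck inside. I'd do surface biotinylation next, with GAT1 as the positive control and an intracellular protein as the negative. An entirely Endo H-sensitive band would also point to ER retention. If surface protein is absent, pursue the first two possibilities below, and otherwise the last two.

1. It needs a partner. B0AT1 and B0AT3 depend strongly on collectrin or ACE2, so this is especially likely in that branch of the family. Coinject 10 ng of transporter with 5 to 10 ng of each partner separately, include partner-only controls, and assay on days four to six. This is worth setting up alongside the biotinylation.

2. It normally lives on vesicles, as SLC6A17 does. Check localisation in mammalian cells, then try mutating candidate sorting motifs or swapping in the cytoplasmic tails of a surface-expressed relative.

3. The substrate or conditions are wrong. Screen small pools at about 1 mM each, including taurine, betaine, creatine and GABA, with monoamines nearer 100 µM. Try pH 6.5, 7.5 and 8.5, and record down to −120 mV. Keep flux as the main readout, since slow transport may give no measurable current.

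4. Endogenous uptake is hiding a real signal. Take your best substrates individually, use about ten oocytes per condition at 10, 30 and 60 minutes, and replace sodium with NMDG in parallel. Use GAT1 oocytes as an extra negative control for unrelated amino acids, because expression itself can shift background. I'd believe the 1.3-fold if the excess grows with time, saturates and repeats across three frogs.

If it is at the surface but still silent, look for sodium-dependent transient currents during voltage steps, which would suggest a folded protein awaiting the right substrate. After that, I'd move to HEK293 cells and compare metabolite uptake from complex medium by LC-MS against vector controls.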